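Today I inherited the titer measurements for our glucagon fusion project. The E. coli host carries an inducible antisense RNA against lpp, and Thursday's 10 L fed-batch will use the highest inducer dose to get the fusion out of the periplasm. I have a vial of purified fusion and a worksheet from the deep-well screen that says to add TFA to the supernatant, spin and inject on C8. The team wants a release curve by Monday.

I need untreated supernatant from every sample. With knockdown this strong in a tank, the worksheet could miss nearly everything, probably because outer membrane vesicles hold the fusion through acidification. Spiking would only test free peptide, and the screen cannot vouch for reactor samples.

I will heat whole supernatant in SDS buffer, run Tricine gels with standards, and quantify the intact Coomassie band within the linear range. Band micrograms over original supernatant microliters gives g/L. Evidence for this loss is narrow, so I will inject early, middle and late samples too, trusting HPLC only if it matches throughout.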